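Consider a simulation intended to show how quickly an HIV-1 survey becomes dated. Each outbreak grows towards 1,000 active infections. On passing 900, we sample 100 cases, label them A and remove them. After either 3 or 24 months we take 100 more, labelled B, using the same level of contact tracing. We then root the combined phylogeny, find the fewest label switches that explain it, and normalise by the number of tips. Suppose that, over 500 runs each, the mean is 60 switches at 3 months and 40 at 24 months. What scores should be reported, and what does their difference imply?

The scores are 0.30 at 3 months and 0.20 at 24 months. The drop of 0.10, or one third, means that the two samples are more phylogenetically distinct after the longer wait, so the first survey has become a poorer picture of the lineages now circulating.

Each combined tree has 200 tips, 100 from each survey, giving 60/200 and 40/200. The switch count measures how thoroughly the labels are interleaved. If A and B occupied separate clades, one switch would explain them and the score would be 0.005. If their tips are mixed throughout the tree, many switches are needed. A lower score therefore means less mixing.

After 3 months, most people who were infected at the first survey are still infected, and B is drawn from nearly the same population. Its sequences often fall beside A sequences. After 24 months, many of those infections have ended, some transmission chains have died out, and others have expanded. B sequences are then more likely to have other B sequences as their nearest relatives, so a single switch accounts for a whole group.

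Contact tracing also groups tips with the same label, because it collects linked cases together, and so it affects the absolute score. However, its level is the same at both intervals, as are the sample sizes and the removal of the A cases. Those shared design choices leave elapsed time as the cause of the difference. Parsimony uses only the branching pattern, so longer B branches do not lower the count by themselves. With 500 runs per interval, a gap of 20 switches is also far beyond plausible simulation noise.

The scores measure mixing rather than the percentage of the survey that remains valid. In this model, a two-year-old survey represents the current outbreak appreciably less well than a three-month-old one.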